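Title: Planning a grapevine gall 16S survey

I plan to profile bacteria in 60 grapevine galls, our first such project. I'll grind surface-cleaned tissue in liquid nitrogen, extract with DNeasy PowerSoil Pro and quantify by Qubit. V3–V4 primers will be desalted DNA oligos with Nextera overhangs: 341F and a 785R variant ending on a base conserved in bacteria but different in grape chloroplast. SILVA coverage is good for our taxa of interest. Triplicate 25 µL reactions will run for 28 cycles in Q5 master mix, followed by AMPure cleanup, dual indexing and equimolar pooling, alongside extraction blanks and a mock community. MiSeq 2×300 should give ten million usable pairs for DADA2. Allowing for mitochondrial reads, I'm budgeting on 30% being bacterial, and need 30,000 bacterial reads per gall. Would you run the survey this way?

Your read budget works if the bacterial fraction holds. Ten million pairs across 60 galls gives roughly 167,000 each, or about 50,000 bacterial reads at 30%, slightly fewer after controls. You would fall short below roughly 18 to 20% bacterial, so much depends on keeping host templates out.

Grinding in liquid nitrogen followed by bead beating should release bacterial DNA well, and PowerSoil Pro should remove enough grape polyphenols for amplification. The extract will nevertheless be mostly plant DNA, which Qubit cannot distinguish. Even pale gall tissue contains plastids, whose 16S copies may greatly outnumber bacterial ones. You have allowed for mitochondria, but plastid exclusion rests on one mismatched base at the reverse primer's 3′ end.

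That base is unlikely to survive in this reaction. Q5 has a proofreading exonuclease that removes mismatched 3′ nucleotides, and ordinary desalted oligos have no protection against it. When your primer anneals to plastid DNA, the enzyme can trim the discriminating base and extend normally, though labs have reported mixed results on how much plastid amplification this restores. The resulting copies then amplify alongside bacterial products. They are similar in length, so AMPure will retain them, and equimolar pooling will preserve their share. Filtering them after DADA2 cannot recover the sequencing capacity they consumed. Your blanks and a purely bacterial mock would look fine, since neither contains grape plastids, and SILVA coverage says nothing about primer editing. Read merging worries me much less, because 2×300 leaves adequate overlap for V3–V4 with sensible trimming.

I am confident that primer editing puts your depth target at serious risk, although the shortfall depends on bacterial load. I would run the survey with two adjustments. Order the reverse primer with two or three phosphorothioate linkages at its 3′ end, which lets you keep Q5 while resisting trimming. Then shallowly sequence a few representative galls before processing all 60, to confirm that bacterial reads approach your budgeted 30%, since even a protected single mismatch can allow some extension.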